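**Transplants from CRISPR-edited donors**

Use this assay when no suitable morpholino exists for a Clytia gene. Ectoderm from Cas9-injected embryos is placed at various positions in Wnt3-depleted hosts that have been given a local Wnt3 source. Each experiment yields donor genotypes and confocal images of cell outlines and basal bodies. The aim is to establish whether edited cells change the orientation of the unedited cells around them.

1. Graft ample donors treated with Cas9 and a control guide. Even unedited tissue sometimes integrates incompletely, forming an aboral pole that reorients faraway cells, so a confirmed edit cannot establish the cause.
2. Judge tissue shape first, keeping basal bodies switched off to avoid bias. Reslice actin stacks from uncompressed embryos, since a top view can miss a mound.
3. Set aside any transplant with a protrusion, rosette or smooth collar of elongated cells, taking ungrafted ectoderm as the baseline. Only the remainder can reveal gene function. Log the proportion set aside per guide, because editing could affect integration.
4. Note the distance to the Wnt3 source, which can conceal a true effect at close range.
5. Measure centroid-to-basal-body directions on every side. Aboral reversal accompanies both false poles and core polarity knockdowns, but the knockdowns leave oral and lateral neighbours normal instead of arranging them radially.
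6. Seek the same result in flat mosaics made without surgery. Our expectations come from a small amount of knockdown work, and edited cells may behave differently.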